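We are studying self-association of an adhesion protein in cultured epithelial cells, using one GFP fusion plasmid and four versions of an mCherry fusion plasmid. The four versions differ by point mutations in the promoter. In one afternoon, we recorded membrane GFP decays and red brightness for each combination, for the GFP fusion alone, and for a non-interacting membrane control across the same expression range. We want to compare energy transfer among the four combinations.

An isolated donor leaves its excited state at rate 1/τD. An acceptor opens another exit at rate k, so the fraction of excitations transferred is k/(1/τD + k). This equals 1 − τ/τD, where τ is the shortened lifetime.

A cell contains donor populations with fractions aᵢ and lifetimes τᵢ. Averaging their efficiencies gives E = 1 − Σaᵢτᵢ/τD. The sum is the amplitude-weighted lifetime, τDA.

The denominator must describe the donor actually present. When variants change an amino acid in the donor fusion, even far from GFP, that baseline can shift and must be measured for each. These mutations lie in the acceptor plasmid's promoter, so every combination contains identical proteins. One donor-only reference serves them all.

Fit the membrane decays with the instrument response included, and take the amplitude-weighted τD from that afternoon's GFP-only cells. Calculate E = 1 − τDA/τD for each two-color cell and plot it against red brightness, keeping donor levels comparable. Transfer above the non-interacting control at matched, low density supports association.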